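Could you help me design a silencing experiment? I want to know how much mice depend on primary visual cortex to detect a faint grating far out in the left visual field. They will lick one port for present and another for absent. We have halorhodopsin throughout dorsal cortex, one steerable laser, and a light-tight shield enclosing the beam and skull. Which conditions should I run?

Most people would first worry about stray laser light striking the eyes from outside, but your shield takes care of that.

I would think harder about a target that is half of an opposed pair. When one part has two jobs, disabling it to study either can disturb both, and the outcome gets a single explanation. Cancer cells with a scarce, truncated DNA-methylating enzyme illustrate this. They probably also recruit other gene repressors poorly, so drugs that leave methylation untouched can pass for demethylating agents.

Your right cortex supplies visual evidence, but may also help balance the circuits that choose a response. In whisker tasks, silencing opposite the stimulus can promote "no", while silencing on the same side promotes "yes", even on blanks. Imbalance is the probable explanation, though findings vary among labs and vision needs its own test. If it applies, the ipsilateral side is not neutral, and using it as a control would exaggerate the visual loss.

Run contralateral, ipsilateral and bilateral silencing, starting at perhaps 12% of trials each, at all contrasts including zero. Alternate the beam rapidly between two spots, blanking during travel, and put the second spot off the brain on unilateral trials. Confirm comparable suppression by recording. Compare each condition with laser-off, check that any opposing biases cancel bilaterally, and only then read the bilateral loss of psychometric slope as the sensory contribution.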